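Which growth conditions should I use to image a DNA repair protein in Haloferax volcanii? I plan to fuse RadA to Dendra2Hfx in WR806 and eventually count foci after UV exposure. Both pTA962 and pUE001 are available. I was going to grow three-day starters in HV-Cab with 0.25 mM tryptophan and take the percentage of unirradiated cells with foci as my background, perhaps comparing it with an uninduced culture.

Put the fusion on pUE001 and check whether foci persist through regrowth, with and without tryptophan, before you commit to continuous induction. Measure their brightness as well as their frequency.

The reason comes from FtsZ1:Dendra2Hfx in WR806, precultured for three days in HV-Cab at 42°C. Uninduced pUE001 and continuously induced pTA962 both give foci in most stationary cells, so their percentages look alike. Yet the first gives several small spots that clear within 12 hours of regrowth, while the second typically gives one focus some ten times brighter, with foci still common at 18 hours. That pattern is established for FtsZ1, and your protein could differ. Tagged Cas1, for instance, rarely forms foci in practice.

1. Grow the same pUE001 strain for three days with either 0 or 0.25 mM tryptophan. Include 0.45 mM uracil and 0.16 mM thymidine. The plasmid carries trpA, so the uninduced culture can grow.
2. Dilute each into fresh medium of the same composition and image at 0, 12 and 18 hours, without UV.
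3. Keep acquisition settings identical, sensitive enough for faint spots and below saturation for bright ones. Use supplemented plasmid-free cells for background.
4. Record spots per cell, their size and their intensity beside your percentage.

This tells you whether lasting foci go with induction, though it does not reveal what they are made of.

If both cultures keep their foci, confirm the localization by an independent method, such as immunofluorescence of the untagged protein. If only the induced culture keeps them, first try tryptophan-free starters with weaker or shorter induction, and repeat the check. If neither does, make sure the induced cells are clearly brighter, because a fusion that fails to express also looks clean. When they are both brighter and free of foci, go ahead with continuous 0.25 mM tryptophan for your UV experiment.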